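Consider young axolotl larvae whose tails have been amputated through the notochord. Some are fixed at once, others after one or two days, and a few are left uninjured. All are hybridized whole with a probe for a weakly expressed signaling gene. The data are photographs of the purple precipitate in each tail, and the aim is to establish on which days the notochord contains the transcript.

The customary procedure treats all larvae identically and stops development when the best one looks ready. Its flaw is that color depends on reagent entry as well as RNA.

As a rough model before saturation, write S = k × R × A × t, where S is signal, k a constant, R transcript abundance, A accessibility and t development time. With equal times,

S(healed) / S(fresh) = [R(healed) / R(fresh)] × [A(healed) / A(fresh)].

Time cancels, but accessibility remains. Cutting opens a poorly permeable notochord and healing covers it, so constant R can appear to rise at injury and then fall.

Detection requires S to exceed a threshold L, which gives t > L / (k × R × A). The smallest A sets the requirement. Conditions must therefore be chosen on sealed tails, and the steps follow.

1. Raise A by digesting healed tails in proteinase K for 15 minutes. Pilot concentration and temperature from 10 µg/mL at room temperature, seeking notochord signal with the wound epithelium and blastema preserved.
2. Allow for slow exchange with 10 minutes per wash in PBS with 0.2% Tween.
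3. Raise t to about 24 hours in BM Purple with levamisole, reducing it if matched sense controls gain color.
4. Include fresh stumps as positives under ordinary and extended conditions, allowing the latter to saturate.
5. Change A without changing R by cutting uninjured tails after fixation. Antisense-specific staining then reveals preexisting transcript. Sense probes cannot test entry.
6. Check changes in R with a reporter or with sections cut before hybridization. Quantitative RT-PCR gives only the mixed-tissue trend.

The timings derive from limited qualitative work on two related, weak Xenopus genes, with the individual contributions unknown, so the pilot must establish whether they suit axolotl. Nothing here guarantees equal A, and intensity ratios still cannot be read as abundance ratios.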